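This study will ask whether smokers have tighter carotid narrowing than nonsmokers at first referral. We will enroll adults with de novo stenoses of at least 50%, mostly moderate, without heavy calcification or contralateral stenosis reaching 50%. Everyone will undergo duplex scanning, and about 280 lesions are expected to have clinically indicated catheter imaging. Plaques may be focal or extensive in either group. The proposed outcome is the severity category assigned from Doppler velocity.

Record total lesion length for every participant, while assigning the primary outcome by validated velocity criteria. Longer lesions can show slightly higher velocities, so if smokers have longer plaques, velocity alone could exaggerate how much tighter their arteries are. Whether length itself raises velocity is unresolved. Results also differ between labs, so any correction will depend on the following local checks.

1. In the catheter subset, measure total length L in mm during diastole, in the angiographic view where it is greatest. Confirm that duplex lengths agree.

2. Obtain minimal lumen area A in mm² by intravascular ultrasound or densitometry. Do not calculate it from diameter, since assuming a circle can nearly halve it.

3. Set aside a test group of patients. In the remainder, fit log PSV = c + p log A + q log L, where PSV is peak-systolic velocity in m/s. Look for a clearly positive q. The check may need 200–300 lesions, so our subset could prove inconclusive.

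4. Fit PSV = a × L/A + b, and do the same for end-diastolic velocity (EDV). Starting formulas are PSV = 0.31 × L/A + 2.02 and EDV = 0.12 × L/A + 0.63, but these coefficients may not transfer. A better fit than area alone could merely reflect the 1/A term, and better grading is not established.

5. As a first candidate correction, calculate A = a × L/(PSV − b) with local coefficients. This requires PSV above b and is unstable near it. Test whether it grades the held-out patients better than velocity alone.

6. Compare the smoking groups on standard grades, reporting their length distributions and confirming borderline grades by other imaging. Also compare directly measured areas in the subset, which need no correction.

If all checks pass, we will add a corrected comparison as a supplement. If the effect is absent or reversed, we will drop the formulas, and if it is uncertain, we will report length without correcting.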